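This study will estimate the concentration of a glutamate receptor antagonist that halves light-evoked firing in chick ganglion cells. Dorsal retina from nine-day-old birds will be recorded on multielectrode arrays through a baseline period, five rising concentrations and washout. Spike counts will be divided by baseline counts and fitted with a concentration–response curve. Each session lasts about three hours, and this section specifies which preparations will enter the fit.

Only smoothly rounded pieces cut from never-folded retina will be eligible, even where this reduces their size. Conventional squares will not be used, because corners in chick tissue tend to initiate spreading depression. That wave suppresses firing throughout a piece, and the fit would credit the loss to the drug, exaggerating its potency. All corners will be removed before transfer, and sketches will replace notches. Since support for rounding is observational, inclusion will also require stable baseline flash responses and no advancing milky front. Recovery will be checked at washout.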